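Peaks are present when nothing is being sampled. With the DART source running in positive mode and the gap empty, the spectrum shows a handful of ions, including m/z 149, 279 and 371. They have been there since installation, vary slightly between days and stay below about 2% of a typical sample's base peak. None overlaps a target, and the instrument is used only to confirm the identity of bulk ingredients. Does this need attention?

No, this is normal background for a source that ionises room air. The ions at m/z 149 and 279 are almost certainly from phthalate plasticisers (a common fragment and protonated dibutyl phthalate), while 371 is usually a cyclic siloxane from deodorants and other personal care products. Their levels shift with ventilation and who has been in the room. At under 2% and clear of your targets, they won't affect identification of bulk ingredients.

Carry on as you are, recording a few seconds of empty gap with each run so that you can subtract it before library matching. Save a typical background spectrum for comparison, and investigate only if the level climbs severalfold and stays there, or a new ion appears near a target. In that case, look for new plastics or cleaning products nearby, then clean the inlet.

If you have an accurate mass instrument, these ions also make a free daily calibration check, at 149.0233, 279.1591 and 371.1012.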